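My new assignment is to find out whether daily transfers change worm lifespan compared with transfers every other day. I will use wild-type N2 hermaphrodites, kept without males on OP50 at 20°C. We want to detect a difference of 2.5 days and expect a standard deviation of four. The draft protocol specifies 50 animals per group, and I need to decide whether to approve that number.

What matters is how many of the 50 will die of old age. For 80% power at two-sided 5% significance, I need 16 × (4/2.5)², or about 41, in each group.

When would 50 fall badly short? Spermless fog-2 females lose over half their number to vulval rupture if unmated, and about half to internal hatching if briefly mated. For them I would budget on keeping 40–45% and check with a small pilot followed until death, since labs get different results. Mated wild-type hermaphrodites also lose about half to internal hatching.

My animals make their own sperm and will never meet a male, so neither case applies. On this food and at this temperature, about nine in ten should die of old age. Dividing 41 by 0.9 gives 46 starting animals, and 50 should provide about 45 deaths.

I'll set exclusions beforehand and note the day and reason for any loss, as I always do. The usual size is adequate, so I'm approving 50 per group and starting the assay.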